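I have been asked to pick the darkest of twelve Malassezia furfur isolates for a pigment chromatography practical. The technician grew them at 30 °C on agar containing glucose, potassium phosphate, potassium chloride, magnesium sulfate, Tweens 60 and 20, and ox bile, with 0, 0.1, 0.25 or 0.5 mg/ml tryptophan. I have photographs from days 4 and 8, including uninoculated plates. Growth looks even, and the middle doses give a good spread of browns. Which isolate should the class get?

These colours arise as the yeast converts tryptophan into indole pigments, most readily when tryptophan supplies the nitrogen and separate carbon and inorganic sulfur are available. On plain Tween 80 agar at these doses, a capable strain can look weak, and I would want to replate. Our plates, however, contain glucose and sulfate with no competing nitrogen added, so that concern does not apply. I will read the photographs as usual, comparing colonies and surrounding agar with each tryptophan-free control at an unsaturated dose, and give the class the darkest isolate.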